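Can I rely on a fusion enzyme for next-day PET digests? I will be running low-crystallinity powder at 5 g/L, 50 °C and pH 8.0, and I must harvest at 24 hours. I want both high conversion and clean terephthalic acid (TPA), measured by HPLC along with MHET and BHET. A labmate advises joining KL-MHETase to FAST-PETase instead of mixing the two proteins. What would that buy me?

Yes, the fusion is the right choice for that deadline. Expect nearly pure TPA and about a tenth more conversion at 24 hours than FAST-PETase gives alone. That is at equal molarity, which takes roughly twice the protein mass. Mixing the free enzymes also improves purity, but it costs conversion on the first day, and an intermediate dose does not get ahead until 36 to 48 hours.

Attach KL-MHETase to the N-terminus of FAST-PETase through a flexible 36-residue linker. Experience with this pair varies from lab to lab, so make your first digest a check. Run triplicates of the fusion, FAST-PETase alone, and free KL-MHETase with FAST-PETase at 1:3 and 1:1, all with the same moles of FAST-PETase.

At 24 hours, total the moles of TPA, MHET and BHET. Multiplying by 192.2 g/mol and dividing by the grams of PET supplied gives conversion, while TPA's fraction of the total gives purity. If a free mixture matches the fusion on both in your hands, either will serve. If the fusion leads, make it your routine enzyme.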